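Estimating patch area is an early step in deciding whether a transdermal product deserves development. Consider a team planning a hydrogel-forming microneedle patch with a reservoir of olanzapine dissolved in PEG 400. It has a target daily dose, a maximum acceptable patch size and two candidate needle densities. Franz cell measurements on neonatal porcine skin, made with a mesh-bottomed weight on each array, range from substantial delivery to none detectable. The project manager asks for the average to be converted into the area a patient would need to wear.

The required area is the daily dose divided by the amount delivered per unit array area in 24 hours. Any false zeros therefore inflate it. If half the cells fail for mechanical reasons, the calculated patch doubles in size, and a workable product may be abandoned.

Such failures are likely here. The needles must absorb water from skin before they can transmit drug, because PEG 400 barely swells them. An unsecured weight can allow them to emerge first. An imprint beneath unswollen needles in a cell with no delivery identifies this fault. Before calculating an area, repeat the measurement with the arrays fixed under clamped grids.

1. Choose a receiver co-solvent level that maintains sink conditions, using measured solubility.
2. Secure skin of about 350 µm under a 0.5 mm steel ring, which provides clearance for the swelling array.
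3. With dental wax underneath, insert the array inside the ring using 30 seconds of pressure.
4. Cover ring and array with a rigid steel grid, 28 mm in diameter and 0.5 mm thick, having about 60 mm² of central open area.
5. Position the donor and clamp through the entire stack. Then introduce about 1 mL of formulation and seal.
6. Collect samples from no later than 15 minutes until 24 hours, with parallel controls lacking needles.
7. Verify in every cell that the needles have swollen in place and that methylene blue marks the complete array. Report retention failures separately.

Calculate the area for each design from cells with confirmed retention. Measure insertion depth as well, since closely packed needles may penetrate less deeply and need not yield a smaller patch.

The hardware dimensions are provisional, being based on sparse work with one hydrogel, and should be piloted against the actual backing thickness and swelling. The resulting area remains an in vitro estimate that requires confirmation in vivo.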